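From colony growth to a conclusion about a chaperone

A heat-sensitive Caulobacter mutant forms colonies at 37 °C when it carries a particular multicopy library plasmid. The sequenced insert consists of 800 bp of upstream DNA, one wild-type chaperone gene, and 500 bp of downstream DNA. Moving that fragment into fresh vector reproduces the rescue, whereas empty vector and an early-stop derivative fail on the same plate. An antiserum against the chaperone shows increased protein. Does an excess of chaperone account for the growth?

The inference follows from how the plasmid makes its protein.

1. Library construction breaks DNA without regard to gene boundaries, and a ribosome reads until it meets an in-frame stop.

2. A break inside a coding region can therefore change two things at once: the protein's amount and its end, which now comes from the vector.

3. A terminally tagged subclone also changes both. Agreement between such constructs cannot separate the explanations, which is why those cases require translating the junction and testing an intact, untagged gene.

4. Here, the coding region begins 800 bp inside the insert and stops 500 bp before the vector resumes. The subclone carries the same fragment, and detection uses antiserum. Both plasmids thus encode the normal protein, leaving amount as the relevant change.

5. The usual controls now settle the matter. Fresh vector excludes a chance backbone mutation, the early stop ties rescue to the coding region, and the blot confirms the increase.

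Report the chaperone gene as a multicopy suppressor on this medium. There is no reason to build terminal variants.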